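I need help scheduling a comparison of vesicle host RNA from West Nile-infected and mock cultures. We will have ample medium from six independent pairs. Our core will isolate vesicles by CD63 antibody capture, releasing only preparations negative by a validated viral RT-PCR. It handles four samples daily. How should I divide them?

A schedule cannot rescue samples whose contents are defined by joint recovery, because fellow travellers get counted in every replicate. Loose pigment accompanying a purified photosystem can pass for built-in pigment in this way. Here the error would require virions in the final preparation, as happens with precipitation. Antibody capture selects your vesicles, and the release test excludes detectable virion carryover.

Scarce medium bound for precipitation needs RNase A and an hour at 56°C, which opens virions for digestion while vesicles survive. Your material needs neither. Run two complete infected and mock pairs on each of three days, extract as usual, and include pair in the analysis.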